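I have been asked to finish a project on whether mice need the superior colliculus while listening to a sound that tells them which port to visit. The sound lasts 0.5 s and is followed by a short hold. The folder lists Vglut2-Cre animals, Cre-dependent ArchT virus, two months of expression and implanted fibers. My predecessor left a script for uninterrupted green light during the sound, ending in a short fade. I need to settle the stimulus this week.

The most important step is to establish which cells carry which opsin, since that determines how I should deliver light. Here ArchT, an outward proton pump, sits in the glutamatergic neurons and hyperpolarizes them directly. Sustained illumination is the normal way to use it, so I will keep the script.

I would think differently if we were exciting GABAergic cells with ChrimsonR. In that arrangement, an unnecessarily fast train can keep a circuit quiet after the light stops and blur which epoch caused the errors. I would then search for the slowest adequate train, beginning near 10 Hz in cortex or 20 Hz in colliculus. Our light does not drive inhibitory neurons, and such sparse flashes would leave ArchT idle almost all the time.

What remains is ordinary preparation. I will measure output at the cable, use a recording to find a modest power that suppresses firing, and check that the fade limits rebound during the hold. Then I will randomize lit and unlit trials and include fluorophore-only mice to control for heating and visual distraction.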